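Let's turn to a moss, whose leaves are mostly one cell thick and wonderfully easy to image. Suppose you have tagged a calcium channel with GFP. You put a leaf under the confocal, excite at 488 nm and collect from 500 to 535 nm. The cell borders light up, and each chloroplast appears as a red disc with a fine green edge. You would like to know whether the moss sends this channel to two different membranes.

Your first job is to find out what made that green light. You might argue that chlorophyll glows red, and glows throughout the disc. Yet a chloroplast's own fluorescence can reach the green detector and trace the edge, so neither color nor shape protects you. Sharper optics will just give you a sharper artifact.

Put untagged moss under the same settings and look for edges. Then measure how quickly the green fluorescence decays at three places in your tagged cells: the cell border, the chloroplast edge and the chloroplast center. The border tells you GFP's lifetime, typically two to three nanoseconds. The center gives you the background, which usually decays faster. If the edge lacks GFP's lifetime, treat it as autofluorescence. If you have no lifetime system, record spectra and unmix them against GFP and untagged chloroplasts.

The evidence for this artifact is limited and qualitative, so your own controls must tell you how bright it is in moss. Until that edge proves to be GFP, you can claim only the plasma membrane.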